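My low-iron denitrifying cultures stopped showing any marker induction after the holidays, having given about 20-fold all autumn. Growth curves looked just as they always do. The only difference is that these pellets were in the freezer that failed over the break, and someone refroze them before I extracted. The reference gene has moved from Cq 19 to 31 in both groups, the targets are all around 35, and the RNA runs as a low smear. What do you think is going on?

The RNA almost certainly degraded when the pellets thawed. A 12-cycle shift in the reference means roughly 4,000-fold less amplifiable template, and the smear points to the same cause. Targets at Cq 35 are at or near background, so you couldn't see induction even if it had occurred. Nothing here suggests that the biology has changed.

I wouldn't try to rescue these samples, since re-extracting or adding more template won't give trustworthy ratios.

1. Grow fresh low-iron and iron-replete cultures exactly as in autumn.
2. Harvest straight into two volumes of RNAprotect, or one-fifth volume of ice-cold 5% phenol in ethanol. Pellet, then extract immediately or store at −80 °C, keeping spare pellets in another freezer.
3. Check for sharp rRNA bands before reverse transcription.
4. Run no-RT and no-template controls, plus autumn cDNA if any escaped the thaw. Expect the reference back near 19 and the induction to return.

If fresh RNA also smears, replace the extraction reagents, as they may carry RNase. If it is intact but Cqs stay high, replace the reverse transcriptase and master mix, especially if they shared that freezer. Treat any other RNA pellets from it as suspect.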